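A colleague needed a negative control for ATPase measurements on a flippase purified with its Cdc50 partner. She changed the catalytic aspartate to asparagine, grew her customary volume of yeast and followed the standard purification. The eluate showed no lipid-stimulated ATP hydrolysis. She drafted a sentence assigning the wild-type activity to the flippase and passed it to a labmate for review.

That sentence could mistake missing protein for inactive protein. Replacing the phosphorylated aspartate can sharply reduce expression of both subunits, leaving little complex, and little of any accompanying contaminant, in the eluate. This happens with Drs2p D560N, though other pumps may escape it.

She should blot both subunits in eluates representing equal culture volumes, beside wild-type dilutions. She should also make the glutamate-to-glutamine dephosphorylation mutant, whose Drs2p version, E342Q, purifies at wild-type levels. If hers does too and lacks lipid-stimulated activity, it is the control that can support her claim.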